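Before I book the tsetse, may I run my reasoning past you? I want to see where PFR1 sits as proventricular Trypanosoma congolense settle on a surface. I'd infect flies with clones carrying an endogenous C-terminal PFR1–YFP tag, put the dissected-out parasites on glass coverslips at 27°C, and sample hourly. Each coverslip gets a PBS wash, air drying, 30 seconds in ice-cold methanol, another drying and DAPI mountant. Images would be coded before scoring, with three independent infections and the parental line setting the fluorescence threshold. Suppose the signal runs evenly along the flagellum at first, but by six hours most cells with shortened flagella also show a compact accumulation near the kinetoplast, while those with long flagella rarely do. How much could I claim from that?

Drying and methanol deserve a thought, since they flatten cells and precipitate protein, and could in principle clump a soluble pool of PFR1–YFP. To explain your result, though, they would have to make one compact spot at a consistent site, mainly in cells with short flagella, while sparing both the early samples and the long-flagellum cells on the same coverslip. Assembled PFR1 belongs to a very stable lattice, and rapid fixation is unlikely to move it there. Even selective clumping would imply that those cells already handled the protein differently. I'd rate this a small risk, and a brief look at live cells would settle it.

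The identity of the spot is a more substantial limit. The kinetoplast lies beside the basal body, so the signal could be protein recovered from the shortening flagellum, newly made protein awaiting assembly, or the beginning of a daughter flagellum. Your images would not reliably separate these, although noting whether the spot is round or elongated, and scoring kinetoplast and nuclear number, would help. None of these possibilities undermines the localisation itself.

The wash also selects for attached cells, so the six-hour population may differ from the starting one. That affects the percentages over time, but cannot readily explain the contrast between short and long flagella within one sample.

You could claim that, in proventricular cells settling on glass, flagellar shortening is associated with a compact accumulation of tagged PFR1 near the kinetoplast, present in most shortened cells by six hours. Report its frequency against flagellar length and time for each infection. You can propose a depot of PFR1 released during shortening, but showing that it came from the old flagellum or gets reused would need something like a photoconversion chase. For the localisation question you have asked, I'd book the flies.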